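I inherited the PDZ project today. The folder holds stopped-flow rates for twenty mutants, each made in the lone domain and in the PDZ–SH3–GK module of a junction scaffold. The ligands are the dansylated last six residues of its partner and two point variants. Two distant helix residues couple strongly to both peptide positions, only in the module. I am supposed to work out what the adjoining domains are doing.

I'll repeat those cycles, plus some near-zero ones, in both constructs with a natively extended fifteen-residue peptide. Couplings reflect the ligand and dye too, so these could vanish despite unchanged affinity and agreement between positions.

At each length I'll calculate RT ln[(Kd,protein mutant × Kd,peptide mutant)/(Kd,wild type × Kd,double)], then take module minus lone domain. Only differences persisting beyond propagated error get credited to the neighbors. Any that fade I'll report as specific to the dansylated hexamer's complex. Precedent is too slim to predict which way mine will go.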